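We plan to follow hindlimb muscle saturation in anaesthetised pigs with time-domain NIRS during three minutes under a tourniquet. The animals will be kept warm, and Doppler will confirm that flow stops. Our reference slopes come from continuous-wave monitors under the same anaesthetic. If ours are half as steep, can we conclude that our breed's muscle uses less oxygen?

Best answer: Most people would suspect a leaking tourniquet, but your Doppler covers that. I'd look at the benchmark, which was established by a different way of measuring. Such benchmarks pull expectations toward their origin. Microbiologists who judge soft agar by how cloudy broth looks can badly underestimate its bacteria, possibly in part because hazy agar hides more cells.

Continuous-wave monitors are your broth. If they report steeper falls, ordinary pigs will look metabolically slow.

So no, because occlusion slopes depend strongly on the instrument, and time-domain needn't be the faster one. On human forearm it can read about 4 points per minute against a continuous-wave oximeter's 11. The evidence is narrow, and in pigs this is only a suspicion. Check by running both devices on the same muscle in a few animals. To compare breeds, measure both with one instrument and probe spacing, record fat thickness, and fit the first minute.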